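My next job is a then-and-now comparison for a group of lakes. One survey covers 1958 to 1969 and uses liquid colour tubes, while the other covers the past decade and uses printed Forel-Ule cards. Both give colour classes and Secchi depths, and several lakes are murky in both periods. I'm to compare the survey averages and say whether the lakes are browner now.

A quick subtraction could pass off a wider scale as browning. Some old coastal records lack classes 12-21 despite turbid water, perhaps through unused Ule tubes, perhaps because the water was greener. That isn't established for lakes, so I'll check mine, counting by year and survey how many murky samples reach 12.

If the old survey has almost none, I'll hunt for its equipment records. Unless they settle which tubes were used, I'll call the colour difference unresolved and compare Secchi depths, claiming only a result about clarity.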